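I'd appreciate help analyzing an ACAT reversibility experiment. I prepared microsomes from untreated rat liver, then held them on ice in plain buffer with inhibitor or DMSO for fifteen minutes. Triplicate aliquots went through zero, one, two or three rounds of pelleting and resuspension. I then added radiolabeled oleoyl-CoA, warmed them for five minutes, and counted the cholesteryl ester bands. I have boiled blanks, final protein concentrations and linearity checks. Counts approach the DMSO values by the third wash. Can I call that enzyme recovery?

Yes, the ordinary comparison with DMSO answers your question.

Washout readings become misleading when ACAT is inhibited in living cells. Cholesterol then accumulates near the enzyme and drives a surge of esterification once the block lifts, so recovery has to be measured in solubilized samples with excess cholesterol. Your inhibitor first met the enzyme in isolated membranes, on ice, before any oleoyl-CoA was supplied. No cell was delivering cholesterol, and the controls were not consuming it. Both sets therefore entered the reaction with the same substrate supply, and you can use the data you have.

1. Convert counts to dpm if necessary, and subtract the boiled blank from each sample to remove label that did not come from enzyme activity.
2. Confirm from your linearity checks that five minutes and your protein amounts fall within the proportional range.
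3. Calculate pmol per minute per milligram as net dpm ÷ (oleoyl-CoA dpm per pmol × 5 minutes × mg protein in the reaction). Use protein measured after the last resuspension, since each spin loses some membrane.
4. For each wash number, divide mean treated activity by mean activity in DMSO aliquots washed equally often, and multiply by 100. This accounts for activity lost through handling.
5. Check that the zero-wash samples are clearly inhibited, because they define your starting point.
6. If you want the share of inhibition reversed, calculate (P − P₀) ÷ (100 − P₀), where P is percent of control after washing and P₀ is the unwashed percentage.
7. Plot percent of control against wash number, showing the individual replicates.

If the normalized values approach 100%, report that inhibition is reversible by washing under these conditions. Describe recovery in terms of wash cycles, since this design does not measure how long the compound would linger in a cell.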